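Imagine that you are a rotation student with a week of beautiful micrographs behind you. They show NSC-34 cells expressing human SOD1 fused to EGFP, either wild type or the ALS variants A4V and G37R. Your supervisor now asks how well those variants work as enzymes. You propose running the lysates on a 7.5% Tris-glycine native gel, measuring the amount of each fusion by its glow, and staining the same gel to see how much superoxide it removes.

Your most important decision comes before you pour that gel, and it is to change the tag to tdTomato. These are mouse cells with their own SOD1, and SOD1-EGFP runs too close to it for accurate measurement. Shouldn't the heavier fusion separate? Not necessarily, because native migration also reflects charge and shape.

The mouse protein clears the stain but does not glow. If it contributes as much clearing as your mutant, the mutant looks about twice as active as it is. SOD1-tdTomato resolves well enough to avoid this. Keep EGFP for your micrographs and denaturing immunoblots.

Begin by transfecting the red fusions, with untransfected cells and inactive G85R-tdTomato alongside. Wild type given 0.5 µM CuATSM provides a positive control. Whenever you compare treatments, pool and replate each construct's cells at six hours to even out transfection.

About two days after transfection, make cleared lysates in cold 100 mM Tris at pH 7.5, with protease inhibitors and 0.1% Triton X-100. Cast 4.5% stacking and 7.5% resolving layers, each at pH 8.8. Working at 4°C, apply 60 V for half an hour and then 125 V for two and a half hours. Capture the fluorescence, develop with NBT/riboflavin, and superimpose the pictures.

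Now inspect your negative controls. Do they clear the stain where the fusions run? If so, change the percentage or the run length. Our tag preference rests on qualitative evidence from one cell line and gel system, so those lanes are your assurance. Use serial dilutions to pick a load that keeps both readouts linear.

Next, find the monomers, dimers and oligomers, remembering that dimers may hold only a minority of a mutant protein. For the same species in each lane, subtract background from fusion clearing and divide by fluorescence, leaving the mouse band out. Scale to wild type on that gel and state the dimer fraction separately. You have measured activity per soluble fusion, which reflects copper loading as well as catalytic ability.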